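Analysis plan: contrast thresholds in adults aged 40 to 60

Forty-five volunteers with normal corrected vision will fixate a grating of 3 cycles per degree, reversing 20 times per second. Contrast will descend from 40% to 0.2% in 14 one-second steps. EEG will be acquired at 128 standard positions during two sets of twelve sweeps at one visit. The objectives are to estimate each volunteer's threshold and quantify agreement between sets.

Reference. After channel repair, average-referenced maps will be checked for a compact maximum near Oz. If it is present, the primary reference will be the mean of Oz, O1, O2, POz and Iz. This near-Laplacian derivation gives up amplitude to cancel common posterior activity that a whole-head reference would retain, and can therefore improve both detection and reliability. Broad or lateralized maps will be analyzed with the whole-head reference.

Estimation. Sweeps will be averaged in the time domain. Each step's 20 Hz Fourier amplitude will be standardized against the bins at 13–18 and 22–27 Hz. One electrode per volunteer will be selected by greatest mean z over steps 1–7. Threshold will be the last nonsignificant step at which at least three of the four prior steps have z > 2.33.

Verification. Because supporting evidence is narrow, both references will be compared on z, failed estimates and ICC(3,1), with participant-bootstrap intervals for the differences. Thresholds will not be interpreted as perceptual limits without separate behavioral validation.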